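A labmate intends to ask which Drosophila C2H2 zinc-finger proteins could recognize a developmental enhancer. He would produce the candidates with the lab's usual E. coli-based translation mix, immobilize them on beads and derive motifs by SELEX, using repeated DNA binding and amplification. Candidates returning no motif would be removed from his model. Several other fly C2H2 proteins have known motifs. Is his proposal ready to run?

Every exclusion would rest on bacterially translated protein. For human C2H2 arrays in bead SELEX, that source yields motifs less than a fifth of the time, versus roughly half for wheat germ extract. Fly arrays may differ, but a similar gap would remove real binders from his model. He should first make about twelve known binders in both systems and run duplicates on one plate, with matched eGFP fusions, beads and washes and an eGFP-only control. He should switch only if wheat germ finds clearly more expected motifs, and leave blank candidates unresolved.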